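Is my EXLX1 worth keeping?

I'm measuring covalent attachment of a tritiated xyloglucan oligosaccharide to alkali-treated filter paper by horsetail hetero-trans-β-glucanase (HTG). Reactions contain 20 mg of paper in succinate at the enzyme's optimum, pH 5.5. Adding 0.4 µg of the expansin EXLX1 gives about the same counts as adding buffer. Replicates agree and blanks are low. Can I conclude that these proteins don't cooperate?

Best answer: Not yet, because you have only looked at one pH. The condition that suits HTG best can be the worst for seeing expansin's contribution. With this pair, you can get essentially nothing at 5.5, a clear boost at 4.5 and a smaller one between 6 and 6.8. Expansin being active over a broad range doesn't guarantee enhancement throughout it.

Repeat both treatments at 4.5, 5.5, 6.0 and 6.8, with three or more replicates apiece. Put an electrode in scaled-up mock reactions to confirm those values, and make sure product accumulates linearly in each. Subtract dead-enzyme background, then give both fold change and absolute rate gain, since weak baseline activity exaggerates fold changes.

If one pH responds, do your controls there. The effect should climb across 0, 0.4 and 0.8 µg EXLX1, survive excess bovine serum albumin and disappear when soluble xyloglucan replaces paper. EXLX1 without HTG should yield no product.

This advice rests on limited work with unpurified proteins, so let your own series tell you which pH is best.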